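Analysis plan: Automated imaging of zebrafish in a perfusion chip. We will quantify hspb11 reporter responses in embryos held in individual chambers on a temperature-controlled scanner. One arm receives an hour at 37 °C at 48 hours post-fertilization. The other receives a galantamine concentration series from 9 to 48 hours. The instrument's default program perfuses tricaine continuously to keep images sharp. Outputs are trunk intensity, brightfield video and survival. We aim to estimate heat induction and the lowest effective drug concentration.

We will override the default program so that embryos used for the primary estimates receive tricaine only at the final scan. Both stimuli appear to induce this reporter through muscle hyperactivity. Tricaine removes that activity, and its presence for just the heating hour is enough to produce a false negative. No later normalization can recover the missing response.

1. **Allocation.** Each arm will cross stimulus or control with no anesthetic or about 640 μM tricaine during induction, using 20–30 embryos per group. Separate fluid lines will prevent carryover.
2. **Induction.** Chambers must leave room for movement. Video will be used to verify that each stimulus increases twitching in unanesthetized embryos.
3. **Readout.** Embryos will be immobilized and scanned in a uniform orientation, 4–5 hours after heating or at the end of drug exposure. Muscle and notochord will be measured together.
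4. **Estimation.** Fold induction equals mean treated intensity divided by mean control intensity under the same anesthetic condition. The unanesthetized ratio is the primary outcome. A value above one, paired with a tricaine ratio near one, will support dependence on activity. The two conditions will never be pooled.
5. **Concentration response.** Fits will allow a bell shape. We will report the concentration first reaching 1.5-fold, provided that this threshold exceeds control variability, and compare it with lethal concentrations.
6. **Supporting checks.** Birefringence will be scored separately, because brief heat can induce the reporter without visible damage, while prolonged tricaine lowers birefringence without inducing it. If video is ambiguous, we will look for taller or more frequent muscle calcium spikes in unanesthetized siblings.
7. **Interpretation.** An unchanged signal will not exclude motor toxicity that occurs without overexcitation. Evidence for the heat mechanism is limited to one line, anesthetic and regimen, so mechanistic claims will require an independent form of paralysis. Stronger heating, later scans or other promoters will each need their own four-group comparison.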